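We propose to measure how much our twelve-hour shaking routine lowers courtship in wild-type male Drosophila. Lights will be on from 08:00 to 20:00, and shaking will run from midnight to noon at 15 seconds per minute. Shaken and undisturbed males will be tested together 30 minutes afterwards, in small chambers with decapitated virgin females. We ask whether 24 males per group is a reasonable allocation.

Variable female responses would be most reviewers' concern, but decapitated targets largely remove that problem. I looked harder at the pairing of a moderate treatment with a single test time, since replication cannot rescue a design that reads an effect when it is scarcely expressed. Twelve hours of shaking that end at lights-on leave courtship close to normal. Dawn arousal may be responsible, though this has not been tested.

That outcome belongs to a dusk-to-dawn window with an early test, and the proposal has neither. Shaking starts four hours into darkness and ends four hours into the light. This is ZT16-ZT4, a twelve-hour schedule that does reduce courtship.

Groups of 24 have been adequate for this assay, so I support the allocation. Run ten-minute tests at 12:30, and report the difference as the effect of this routine.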